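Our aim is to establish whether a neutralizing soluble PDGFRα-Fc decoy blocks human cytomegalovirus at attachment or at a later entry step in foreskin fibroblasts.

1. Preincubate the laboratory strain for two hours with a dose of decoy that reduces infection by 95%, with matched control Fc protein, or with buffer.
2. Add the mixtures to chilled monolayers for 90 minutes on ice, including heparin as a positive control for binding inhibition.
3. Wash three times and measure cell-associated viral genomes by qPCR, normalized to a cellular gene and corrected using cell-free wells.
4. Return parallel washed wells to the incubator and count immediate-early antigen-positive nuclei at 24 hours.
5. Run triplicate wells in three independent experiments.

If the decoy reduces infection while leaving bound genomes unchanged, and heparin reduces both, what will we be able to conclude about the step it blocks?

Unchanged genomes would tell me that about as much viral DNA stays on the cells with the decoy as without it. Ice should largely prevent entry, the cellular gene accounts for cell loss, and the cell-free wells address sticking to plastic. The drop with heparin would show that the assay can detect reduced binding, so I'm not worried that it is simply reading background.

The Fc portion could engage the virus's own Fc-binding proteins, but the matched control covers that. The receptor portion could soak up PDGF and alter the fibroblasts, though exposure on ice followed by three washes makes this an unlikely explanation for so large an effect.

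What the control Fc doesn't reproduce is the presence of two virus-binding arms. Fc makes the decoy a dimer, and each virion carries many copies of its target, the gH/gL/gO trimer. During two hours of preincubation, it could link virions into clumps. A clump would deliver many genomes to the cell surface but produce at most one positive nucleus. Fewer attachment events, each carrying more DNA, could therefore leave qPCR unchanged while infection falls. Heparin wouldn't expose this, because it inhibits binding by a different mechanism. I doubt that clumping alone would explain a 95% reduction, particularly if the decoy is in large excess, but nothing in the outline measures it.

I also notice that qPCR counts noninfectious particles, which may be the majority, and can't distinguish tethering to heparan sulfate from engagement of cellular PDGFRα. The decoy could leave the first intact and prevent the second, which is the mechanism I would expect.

But what if that second interaction is part of what holds a virion on the cell? Ice stops entry, and it may also suppress the receptor movement and rearrangements that turn a loose tether into firm binding. Treated virions could then stick normally in the cold yet be poorly retained at 37°C. The wells used for qPCR are never warmed, so they would miss this, and heparin only shows that I can detect lost tethering.

I would conclude only that binding on ice is not reduced. Whether the decoy blocks stable attachment, a later step or both remains open.

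To assign the step, I would add the same mixtures to cells directly at 37°C, wash, and count all particles per cell, both surface and internal. Using virus with separately labelled capsid and envelope, I would also score the fraction of capsids that have lost their envelope, and the images would reveal any large clumps. Fewer particles per cell would suggest impaired stable attachment, while a smaller penetrated fraction would support a penetration block.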